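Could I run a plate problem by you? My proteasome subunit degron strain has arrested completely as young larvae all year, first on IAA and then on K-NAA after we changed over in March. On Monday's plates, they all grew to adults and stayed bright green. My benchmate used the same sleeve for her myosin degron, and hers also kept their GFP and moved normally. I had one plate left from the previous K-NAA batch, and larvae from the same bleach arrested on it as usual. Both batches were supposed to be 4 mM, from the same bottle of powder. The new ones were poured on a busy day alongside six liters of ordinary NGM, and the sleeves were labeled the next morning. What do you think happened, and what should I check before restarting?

Monday's sleeve almost certainly has little or no K-NAA in it. Most likely, ordinary NGM got the wrong label the next morning, or else the addition was missed during pouring. A large dilution error is a distant third. Two strains failed on that sleeve while your same larvae arrested on the old plate, so the worms are fine, and there is little reason to suspect the powder.

To check, put some green larvae on a suspect plate, a plate from each "ordinary" sleeve poured that day, and a suspect plate topped up to 4 mM with fresh K-NAA and allowed to soak overnight. Look at GFP after two to three hours. Loss on an "ordinary" plate reveals a swap, while loss only on the supplemented plate means the K-NAA was omitted or underdosed. Meanwhile, set that day's NGM aside and warn the lab, since someone may be growing worms on your auxin.

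I would repour now regardless, using freshly dissolved K-NAA at 0.90 g per liter, added once the agar has cooled to about 55°C. Mark the flask and stripe the plates before pouring. Once one plate from that batch clears GFP, you can restart with a fresh bleach. Only if it fails would I replace the powder.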